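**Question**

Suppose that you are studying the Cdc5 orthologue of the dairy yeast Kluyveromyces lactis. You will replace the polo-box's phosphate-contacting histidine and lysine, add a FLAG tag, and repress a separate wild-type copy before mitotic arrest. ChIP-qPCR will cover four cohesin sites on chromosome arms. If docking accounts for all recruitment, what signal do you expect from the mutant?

**Model answer**

Predicting background would mean trusting a limited intervention to be completely effective. Suppressed systems commonly retain some activity, which their surroundings can magnify. A bacterial T7 promoter, for instance, stays partly on however much repressor is supplied, especially when strongly driven.

The two substitutions are the repressor's counterpart, and continued docking would be the leak. The signal may thus be well above background, falsely suggesting another way onto chromosomes.

In Saccharomyces cerevisiae, the equivalent pincer allele, H641A/K643M, retains around 50–70% of cohesin-site signal. Near-complete loss requires altering the peptide-binding cleft, with W517F/V518A/L530A or W517F/H641A/K643M. This justifies suspicion in K. lactis, but no numerical prediction. To settle it, align the proteins, build the equivalent of W517F/V518A/L530A, and measure both mutants against wild-type and untagged strains, checking protein levels. If the pincer mutant still docks, it should retain signal that the cleft mutant loses.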